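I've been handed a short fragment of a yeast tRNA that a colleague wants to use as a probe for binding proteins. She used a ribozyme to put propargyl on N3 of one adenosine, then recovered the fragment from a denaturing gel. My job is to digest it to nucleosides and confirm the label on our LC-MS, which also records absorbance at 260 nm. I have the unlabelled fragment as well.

Which ion do I actually need? Protonated propargyladenosine is m/z 306.12, but this sample has been through a gel. By now, water should have opened the alkylated ring, and the formamide at 324.13 should have gone on to lose its formyl group. My main target is therefore the aminoimidazole at 296.13 in positive mode. Searching only for 306.12 could make me reject a good probe.

I'll extract all three ions from both digests. I can't lean on absorbance, since the product apparently absorbs weakly and may run with guanosine. I might see nothing beyond a slightly smaller adenosine peak.

If 306.12 does turn up, I'll need N1, N6 and 2′-O standards to compare retention times, because those isomers are stable. Leftover intact adduct would be less surprising with N3-methyl or N3-allyl, which only partly convert.

I should keep some RNA undigested. It ought to read +28 Da, against +38 Da for fresh crude material, and still give a gel shift after copper-catalysed clicking with biotin azide. The pathway rests on indirect evidence from short RNAs, so those checks are worth doing on her fragment.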